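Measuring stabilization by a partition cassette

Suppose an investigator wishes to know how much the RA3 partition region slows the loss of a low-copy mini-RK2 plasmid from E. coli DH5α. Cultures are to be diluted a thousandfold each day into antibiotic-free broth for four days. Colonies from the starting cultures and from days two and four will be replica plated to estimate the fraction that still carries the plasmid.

The customary approach is to insert the cassette and take any gain over the empty vector as its activity, but that gain also depends on the backbone. RA3 flanked by lac operators gives almost none, leaving about one tenth of cells with plasmid after 20 generations. When the backbone also bears lacIq, the figure is roughly two thirds. Bound LacI probably prevents spreading ParB from silencing vector genes.

The construct should therefore carry lacIq, with symmetric operators bordering the complete cassette. The origin, replication genes, marker and any reporter belong outside those borders, and IPTG is omitted.

The matched empty vector must be shown to disappear rapidly, since mini-RK2 can be nearly stable in this strain. A weakened trfA promoter gives high instability when combined with RK2 korA and korB, without incC, on a trimmed backbone.

Days two and four correspond to about 20 and 40 generations. Passage both lacIq plasmids in parallel, and report their difference in retention on those days as the stabilization due to the cassette.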